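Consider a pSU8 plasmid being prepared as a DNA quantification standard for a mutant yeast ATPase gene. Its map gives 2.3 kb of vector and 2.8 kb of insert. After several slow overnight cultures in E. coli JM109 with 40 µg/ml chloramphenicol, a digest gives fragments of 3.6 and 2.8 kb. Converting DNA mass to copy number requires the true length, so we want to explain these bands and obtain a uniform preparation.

JM109 can carry IS10, which occasionally jumps into plasmids. Landing just upstream of cat probably raises resistance, so chloramphenicol enriches burdened cells with that insertion. The cloned gene is untouched, which is why checking it reveals nothing. Hence:

Observed backbone = designed backbone + IS10 = 2.3 + 1.3 = 3.6 kb.

Confirm this by sequencing across the cat promoter. Since selection drives enrichment, restart an unaffected clone at about 10 µg/ml throughout, provided that suppresses untransformed cells. Evidence covers few constructs, so size the backbone again before calculating copies.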